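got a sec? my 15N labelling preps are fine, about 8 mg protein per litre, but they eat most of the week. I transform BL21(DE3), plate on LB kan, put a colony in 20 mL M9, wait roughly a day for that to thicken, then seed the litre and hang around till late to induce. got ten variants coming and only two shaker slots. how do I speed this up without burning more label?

Replace the colony-to-M9 starter with a rich preculture, since a tiny inoculum adapting to minimal medium is where you're losing time. Keep kanamycin throughout.

- In the morning, put several fresh colonies into 2 mL LB and grow at 37°C for 5 to 7 hours.
- That evening, dilute 1:100 into your usual 20 mL of 15N M9 and grow overnight.
- First thing next day, seed the prewarmed litre. Expect OD600 0.6 to 0.8 in roughly 5 to 6 hours.

That uses no extra label, and LB carryover is negligible. Transform all ten variants together, make glycerol stocks, and start each pair's precultures while the previous pair expresses.

If 4 mg per variant is enough, drop to 500 mL, which halves the label and saves a doubling with the same starter.

If shaker space still limits you, try the Marley method. Grow 1 L in LB to OD 0.7, pellet, wash in nitrogen-free M9 salts, resuspend in 250 mL 15N M9, and induce after an hour. It often gives more protein per gram of label, but incorporation can be lower, so check one variant by intact mass first.

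Before labelling, test all ten for soluble expression in a few mL of unlabelled medium so that a dud doesn't take a slot.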